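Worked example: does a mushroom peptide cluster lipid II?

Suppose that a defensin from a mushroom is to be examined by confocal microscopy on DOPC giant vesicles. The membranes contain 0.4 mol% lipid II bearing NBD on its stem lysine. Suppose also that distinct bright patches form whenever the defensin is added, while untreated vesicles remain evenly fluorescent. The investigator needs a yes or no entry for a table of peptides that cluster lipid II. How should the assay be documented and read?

The known weakness of this probe is that it can miss clustering. With plectasin, vesicles show no patches when NBD is on the lysine, although they do when it is on the lipid tail. A featureless image with another ligand therefore calls for a probe labelled at the far end of the isoprenyl tail and a check without dye.

In this example the patches are present, and they depend on the peptide. Two explanations have been proposed for the plectasin result, neither of them proven: the dye may hinder binding or assembly, or assemblies may dim the dye. Either would conceal patches, and neither would create them. The concern therefore does not touch this positive result, and the ordinary procedure is sufficient.

1. Prepare one batch of DOPC giant vesicles with 0.4 mol% of the lysine-labelled probe, and divide it between two chambers.
2. Add the defensin to one chamber and the same volume of its buffer to the other.
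3. Incubate both for the same time at the same temperature.
4. Image both with identical laser and detector settings, collecting sections through each vesicle so that patches away from the equator are included.
5. Score vesicles from several fields, applying the same definition of a patch to both chambers.
6. Save representative treated and untreated images, and record the peptide concentration and the position of the dye.

Clear patches confined to the treated sample show that the defensin clusters the labelled lipid. The table asks for nothing about the structure of those clusters or the contacts between peptide molecules, so there is no need for custom synthesis or specialist instruments. Keep the lysine probe and enter "yes".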